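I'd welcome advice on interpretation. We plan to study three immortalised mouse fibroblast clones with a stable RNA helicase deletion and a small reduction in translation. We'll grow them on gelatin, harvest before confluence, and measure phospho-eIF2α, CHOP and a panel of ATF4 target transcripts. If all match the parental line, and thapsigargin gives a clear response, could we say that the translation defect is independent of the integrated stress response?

You would be looking for the signs of a fresh insult in cells that have carried one for generations. Effects often diminish while their trigger remains, probably through adaptation in many cases. The pattern also appears, possibly for another reason, in the microbe Schizochytrium, where a permanently installed gene-silencing RNA loses effectiveness as cultures age.

Your enduring trigger is the deletion. If the markers have subsided, you might exclude a pathway that is contributing to the defect.

I would report only that the markers were unchanged. In K562 knockouts they can all overlook mild, chronic activation, and detecting thapsigargin's large effect doesn't mean that they could detect a subtle one. Whether fibroblasts behave this way needs checking.

Measure ATF4 translation by flow on four days, using a red reporter downstream of ATF4's two upstream open reading frames, normalised to GFP from a separate copy of the promoter. Activation should give a raised ratio across clones, reduced by both helicase re-expression and ISRIB, titrated from about 500 nM for 24 hours. If it does, give ISRIB for seven to nine days and test separately whether translation recovers.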